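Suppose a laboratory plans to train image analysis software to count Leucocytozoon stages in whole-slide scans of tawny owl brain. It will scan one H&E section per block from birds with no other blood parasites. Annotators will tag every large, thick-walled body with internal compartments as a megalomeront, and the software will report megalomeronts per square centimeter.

**1. Why might the count be wrong even if the software matches the annotators perfectly?**

It would learn their assumption that a thick wall is a capsule. Apparent meronts packed into a blood vessel can look much the same. This is recognized for lSTAL5 in only a few tawny owls, and in brain it depends largely on morphology.

**2. What is needed when a scan shows no central body?**

Return to the block, since higher resolution cannot reveal an enlarged host nucleus lying in another plane. Scan further levels and an adjacent section stained for smooth muscle actin, checking that normal vessels label. Examine the wall for actin, lining cells and branches, and the interior for erythrocytes. Weigh these together, as ruptured megalomeronts can contain blood and their actin staining is still undefined.

**3. Which training labels should be used?**

Use "megalomeront" for a central body within one enlarged cell. Use "intravascular cluster consistent with meronts" for actin-positive walls with vascular features and no central body. Tag everything else "undetermined", and count the three separately.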